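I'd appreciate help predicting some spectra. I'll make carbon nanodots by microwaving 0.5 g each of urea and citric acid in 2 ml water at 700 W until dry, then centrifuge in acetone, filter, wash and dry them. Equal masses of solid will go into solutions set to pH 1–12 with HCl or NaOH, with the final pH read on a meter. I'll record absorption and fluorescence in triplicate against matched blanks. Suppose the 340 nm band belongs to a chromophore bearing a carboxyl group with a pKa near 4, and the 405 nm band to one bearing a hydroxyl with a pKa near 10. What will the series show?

Let's begin with the two equilibria. Each group goes from about 10% to 90% deprotonated across two pH units centred on its pKa. With the values six units apart, we should be able to follow each almost independently. Reading the final pH also takes care of any acid or base that the solid brings with it.

Now suppose we got the wrong answer despite good blanks and tight triplicates. What would they have missed? One possibility is irreversible chemistry, since strong alkali can hydrolyse the molecular fluorophores made from citric acid and urea, and we might mistake fading for deprotonation. To create a false transition, that would have to consume much of the chromophore before measurement. In freshly prepared solutions, it is more likely to affect the pH 12 endpoint than the whole curve. Returning that sample to neutral and recovering its spectrum would check this.

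We could also be misled by fluorescence if changing absorbance alters how much excitation light gets through. That matters in strongly coloured solutions, but becomes small if we dilute to an absorbance below about 0.1. Finally, protonated material could aggregate in acid. A loss large enough to matter should reveal itself as sediment or a raised long-wavelength baseline, and is less likely at these dilutions.

So we expect two separate transitions. The 340 nm band will change mainly between pH 3 and 5, and the 405 nm band mainly between pH 9 and 11, with nearly constant spectra from about 6 to 8. Each should give a sigmoidal curve at a suitable wavelength, possibly with an isosbestic point. Fluorescence excited in each band should broadly follow its transition, probably being brightest around neutrality and weaker in strong acid for 340 nm and strong alkali for 405 nm. The pKa values alone do not fix the direction or size of those changes, and we should fit them from absorption, since excited states can have different acidities.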